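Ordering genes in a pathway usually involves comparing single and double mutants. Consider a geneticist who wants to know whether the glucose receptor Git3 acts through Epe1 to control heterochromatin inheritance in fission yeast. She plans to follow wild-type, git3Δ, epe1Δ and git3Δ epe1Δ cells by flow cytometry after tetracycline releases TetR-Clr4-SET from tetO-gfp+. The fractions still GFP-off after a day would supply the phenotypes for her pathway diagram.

Those phenotypes measure inheritance only if the strains start comparably silenced. Deleting git3 lowers Epe1 and increases silencing outside the mating-type boundary, yet weakens this reporter's silencing before release. A starting defect could thus be drawn as a separate inheritance pathway, even after normalizing to time zero, which leaves chromatin differences intact.

First compare each untreated mutant's GFP distribution with wild type, keeping settings and size gate constant. Report reproducibly brighter strains as defective in initial silencing, leaving their inheritance unresolved here. To test inheritance in git3Δ, use otr::ura4+ silencing in ago1Δ cells.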